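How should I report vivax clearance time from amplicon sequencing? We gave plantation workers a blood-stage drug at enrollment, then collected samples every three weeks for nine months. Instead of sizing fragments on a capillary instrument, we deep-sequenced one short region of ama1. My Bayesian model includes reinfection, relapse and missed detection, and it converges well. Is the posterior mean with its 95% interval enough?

No. Describe it as a likely lower limit on how long infections remain detectable, and say that the real mean may exceed the top of the interval.

Deep sequencing helps you find minority clones, but you still have one locus, and your drug left the hypnozoites alive. A haplotype seen in March and June could be one infection or a chain of relapses. These models tend to prefer the chain, which makes clearance look early and relapses look frequent. Good convergence does nothing to prevent that.

To see how much it matters, create synthetic datasets with your visit dates, enrollment treatment and prophylactic period. Vary detectability, relapse rate and duration shape, and push the true mean to several times your posterior value. Fit them all with identical priors, then graph fitted against true duration. If long and short truths both land near your answer, you cannot choose between them.

You can drop the qualification if long durations come back correctly, since the bias is not proven for every model. Extra loci that separate sibling parasites may help, but simulate that too.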